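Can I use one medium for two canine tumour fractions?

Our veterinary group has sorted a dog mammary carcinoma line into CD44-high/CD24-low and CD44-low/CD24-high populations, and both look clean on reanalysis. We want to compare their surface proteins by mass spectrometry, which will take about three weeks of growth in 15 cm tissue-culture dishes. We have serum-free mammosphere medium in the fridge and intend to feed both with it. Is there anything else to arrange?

Arrange a 14-day medium pilot first. In transformed human mammary cells, attachment in mammosphere medium can let the stem-like fraction produce CD24-high epithelial cells within two weeks, while the non-stem fraction dies. If your line does likewise, one proteome will come from a mixture and the other will be missing. Findings vary among laboratories, and dog cells may differ.

Plate each fraction, at over 99.5% purity, in both your mammosphere medium and a complete medium. For the latter, supplement 1:1 DMEM:F12 with 10% foetal calf serum, EGF at 10 ng/mL, insulin at 10 µg/mL and hydrocortisone at 0.5 µg/mL. This can maintain both human fractions for roughly a month, although serum itself is not proven to be the reason.

On day 14, compare viability, morphology and CD44/CD24 profiles, with unsorted cells setting the gates. Scale up in a medium that keeps both populations alive and distinct, then repeat the staining weekly and at harvest.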